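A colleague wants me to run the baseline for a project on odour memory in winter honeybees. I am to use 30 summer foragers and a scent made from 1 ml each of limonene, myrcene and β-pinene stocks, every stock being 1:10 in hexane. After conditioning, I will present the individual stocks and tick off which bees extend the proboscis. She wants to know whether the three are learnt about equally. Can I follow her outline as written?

First I check the proportions in the training scent, since they decide how far I can trust a tie. These are equal volumes of three 1:10 stocks, which makes 1:1:1.

I would be wary if two stocks were 1:100. With that imbalance the concentrated compound is learnt best, and I'd need to start at 1:1000 to catch its advantage, as later tests at the training dilutions make all three look alike. Her recipe gives none of them such an advantage. Following balanced training, this trio comes out even at 1:1000 as well, each compound a similar distance below the blend. Diluting would cost me another round and give the same answer.

On the first day, then, I'll harness the 30 foragers and prepare filter papers with 5 µl of scent. Each bee gets three pairings, spaced by ten minutes. The odour runs for 6 seconds, and 1 M sucrose comes in halfway through and stays to the end. A fourth pairing follows the next morning.

For testing, I'll use the 1:10 stocks without reward, changing their sequence from bee to bee so that position doesn't favour a compound. Between stocks I'll give the whole scent with a 0.5–1 second taste of sucrose. I must record those responses too, because any bee that misses the blend comes out of the analysis.

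For each compound, I'll count the bees that answered only the blend and those that answered only the compound, and apply McNemar's test. Three comparisons put my threshold at about 0.017. I'll also check how the compounds compare with one another before suggesting that any was preferred.

If their rates are similar, I can fairly tell her that these foragers learnt the three about equally. I'll follow the outline as written and test at 1:10.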